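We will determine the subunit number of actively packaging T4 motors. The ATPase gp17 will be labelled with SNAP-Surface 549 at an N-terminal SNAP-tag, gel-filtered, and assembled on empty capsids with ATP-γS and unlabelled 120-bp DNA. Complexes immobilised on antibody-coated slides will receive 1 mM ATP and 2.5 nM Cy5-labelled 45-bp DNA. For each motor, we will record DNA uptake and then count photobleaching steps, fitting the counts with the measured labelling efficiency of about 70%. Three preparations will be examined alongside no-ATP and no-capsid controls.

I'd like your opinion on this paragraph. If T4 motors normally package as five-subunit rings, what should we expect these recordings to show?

My first thought is whether a SNAP-tag of about 20 kDa could obstruct gp17. If it prevented DNA engagement, I would see few packaging motors, which would be an obvious failure. To give a wrong count, it would have to produce a ring of different size that still docks on the portal and translocates DNA. That seems unlikely, and counting only complexes that take up DNA largely answers the concern. A modest change in speed would not alter the subunit number.

I also wonder about losing dyes before counting, since uptake is recorded first. Bleaching a fifth of them would lower the mean from 3.5 to 2.8 and could suggest a tetramer. However, red excitation of Cy5 barely excites the 549 dye, so this should be small provided the green laser stays off until counting.

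Could Cy5 DNA simply stick and make idle complexes look active? At 2.5 nM that should be uncommon, and the no-ATP and no-capsid controls measure it directly.

I therefore think the paragraph is sound. I expect ATP-dependent, stepwise gains in Cy5 signal as successive DNAs enter a capsid, followed by bleaching counts that follow a binomial distribution with five sites and 70% labelling. Roughly 3% of motors should show one step, 13% two, 31% three, 36% four and 17% five, with about 0.2% unlabelled. The peak should fall at three to four steps, with almost nothing above five. A hexamer would give six steps in about 12% of motors, so that upper tail is particularly informative.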